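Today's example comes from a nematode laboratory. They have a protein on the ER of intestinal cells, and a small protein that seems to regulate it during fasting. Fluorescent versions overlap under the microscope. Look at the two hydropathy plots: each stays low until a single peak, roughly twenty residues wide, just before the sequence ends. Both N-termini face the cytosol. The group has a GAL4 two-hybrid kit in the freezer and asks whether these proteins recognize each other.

Most of us would first chop off those hydrophobic ends. The reporters are in the nucleus, so surely we need soluble proteins. But that cut may remove the surface that binds, or the tether that lines the partners up. You could get beautifully expressed fusions and a completely false negative.

Perhaps surprisingly, tail-anchored ER proteins can work in this assay while whole, and still discriminate between partners. We don't know how they reach the reporters, though the inner nuclear membrane is a possibility.

So make your main constructs full length, with GAL4 at the front and the natural stop at the back. Build each as bait and prey. Then order one extra reverse primer per gene to stop before the helix, and test whole against whole, whole against cut, and cut against cut, both ways round. Add empty vectors and an unrelated ER protein with the same kind of anchor. If that one grows too, suspect stickiness.

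Our experience rests largely on one plant family, so check any hit by co-immunoprecipitation from worms.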